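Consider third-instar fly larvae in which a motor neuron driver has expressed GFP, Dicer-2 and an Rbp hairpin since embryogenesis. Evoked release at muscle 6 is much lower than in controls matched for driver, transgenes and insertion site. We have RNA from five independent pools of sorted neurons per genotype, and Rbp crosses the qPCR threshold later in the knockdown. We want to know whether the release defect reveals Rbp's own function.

A transcript starting at N copies reaches threshold T when N × E^Ct = T, where E is the amplification factor per cycle. Its knockdown-to-control ratio is therefore Q = E^(control Ct − knockdown Ct). Unequal input multiplies every Q alike, so stable references cancel it:

R = Q / √(Q for αTub84B × Q for EF1α).

Release, however, depends on several components. As a rough illustration, write

change in log release ≈ a log R(Rbp) + b log R(unc-13) + c log R(cac) + d log R(Rim),

with unknown weights. Assigning the whole change to Rbp assumes that the other three ratios equal one. Nothing in Rbp's Ct or an off-target prediction tests this. In these neurons, expect R(unc-13) near one half, with protein loss approaching that of direct knockdown, and expect lower cac and Rim too.

It follows that all four ratios must be measured. Drop a term only when its confidence interval excludes meaningful loss. Confirm decreases by staining at Brp-marked active zones and report a combined perturbation. Unc-13's share of the defect remains unproven, so test it by restoring Unc-13 in the knockdown and recording again.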